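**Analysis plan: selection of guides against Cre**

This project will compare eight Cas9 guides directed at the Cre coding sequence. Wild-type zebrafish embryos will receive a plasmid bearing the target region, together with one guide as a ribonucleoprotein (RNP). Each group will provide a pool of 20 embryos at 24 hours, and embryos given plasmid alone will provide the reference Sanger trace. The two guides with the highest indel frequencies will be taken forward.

**Eligible samples.** Only nuclear DNA will be scored. Cytoplasmic plasmid is thought to escape editing, so total lysates could lead us to reject active guides. Embryos will be dechorionated, washed, homogenized on ice and centrifuged (10,000 × g, 8 minutes, 4°C). Resuspended pellets will pass twice through a 1 M sucrose cushion (5,000 × g, 8 minutes, 4°C) before proteinase K digestion.

**Dosing.** We will inject 10 pg of plasmid into the one-cell cytoplasm and then about 3 fmol of RNP into the yolk, which doubles the genomic screening dose. If every guide saturates, we will repeat with less.

**Outcome.** About 600 bp will be amplified with backbone-specific primers. We will use TIDE, because ICE can overlook low frequencies, and report relative activities only.

**Quality control.** The assay has had little validation, so one group will receive a cloned endogenous target and its established guide. Somewhat lower editing on the plasmid than in the genome is acceptable. Editing confined to the genome will suspend the ranking while we investigate cytoplasmic carryover and insufficient RNP.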